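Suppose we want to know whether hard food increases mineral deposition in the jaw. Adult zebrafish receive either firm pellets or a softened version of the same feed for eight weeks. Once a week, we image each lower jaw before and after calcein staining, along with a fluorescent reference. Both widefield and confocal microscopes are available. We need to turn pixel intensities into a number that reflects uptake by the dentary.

Start with where the light originates. An outline around the jaw collects

I = G + B + T,

where G is background, B is light from bone, and T is light from breeding tubercles. These epidermal spikes occur on the jaw in both sexes, and their dead, keratinized cap cells admit calcein through leaky membranes.

Removing background and subtracting the prestain image leaves ΔB + ΔT. The unwanted term survives because the bath labels both tissues.

Comparing weeks would cancel ΔT if it were constant. However, a group of caps can be shed within a day, often after spawning, and staining resumes only 7–14 days later. Weekly sampling catches different stages of that cycle, so the total can fall and rise while ΔB stays the same. One measurement cannot determine two unknowns. We must therefore eliminate T using its location, which we map at each session in the anesthetized fish, ventrally and laterally, by reflected light and fluorescence.

One solution follows from depth, since T is superficial. Take confocal stacks from skin into dentary at fixed settings and about one Airy unit, with reflection marking the surface. In each stack, use orthogonal slices to place a boundary beneath the hollow cones, and discard the epidermis before projection destroys the depth information. Choose a bone region by landmarks, preferably beside the cones, which may block some light.

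The other follows from position. In widefield, combine all tubercle footprints from all dates, stained or unstained, and enlarge them to cover their glow. Measure bone and background outside that combined area.

Either route should make T small, giving

F = (mean bone − mean background) / mean reference,

uptake = F after staining − F before staining.

This argument is anatomical and does not tell us the size of T. Estimate that by analyzing pilot fish with and without masks. Record spawning and tubercle intensity, since parallel changes, unilateral drops or rebounds within two weeks suggest that some T remains. Finally, verify the dye's location in cryosections and the diet effect by micro-CT.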